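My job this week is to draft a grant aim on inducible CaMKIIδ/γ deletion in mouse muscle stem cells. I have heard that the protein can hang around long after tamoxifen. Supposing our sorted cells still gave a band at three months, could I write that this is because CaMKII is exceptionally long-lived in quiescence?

No. CaMKII can persist that long, but slow turnover is just one candidate, and cells that escaped Cre or strayed into the sort could give me the same band. I need recombination, purity and protein measured in fresh sorts from uninjured and regenerated legs, with controls. If clean, deleted cells lose CaMKII only after repair, I'll propose trying a preparatory injury, reinjuring eight weeks later and comparing day-14 fiber area with a single-injury arm. I'll write "may reflect slow turnover" and put those measurements first in the aim.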